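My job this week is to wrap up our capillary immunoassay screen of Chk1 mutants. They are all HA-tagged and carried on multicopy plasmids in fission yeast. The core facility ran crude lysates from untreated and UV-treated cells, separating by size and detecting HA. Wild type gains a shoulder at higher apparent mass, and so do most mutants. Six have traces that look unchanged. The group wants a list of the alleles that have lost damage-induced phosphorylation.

What would a weakly phosphorylated mutant look like here? Probably just like these six. The instrument is still measuring a mobility shift, and multicopy Chk1 shifts only a small fraction of its molecules to begin with. A smaller shoulder could vanish under the main peak while wild type looked fine. I'll accept the clear induced shifts, but nothing goes on the list until I have enriched the protein and probed for the phosphate directly.

I need the six, wild type, S345A and empty vector, each untreated and given 100 J/m² on filters. They will recover in medium for a time that gives a strong wild-type response. I'll bead-beat in cold 10 mM sodium phosphate pH 7, 150 mM NaCl, 1% NP-40, 10 mM EDTA, 50 mM NaF and 2 mM DTT, plus orthovanadate and protease inhibitors, and spin gently.

Scale is the big change, because each sample takes 10 mg of protein. I'll rotate that in 500 µL with mouse anti-HA for an hour at 4°C, having checked how much antibody depletes Chk1. Then I'll add 50 µL of protein A beads for a second hour, wash three times in lysis buffer, and boil for five minutes in 120 µL of 2× Laemmli. Two 8% gels get 55 µL each, one for blotting with the fission yeast phospho-S345 antibody and one for rabbit anti-HA.

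A repeatable induced band, however dim, keeps an allele off the list. An empty lane counts only if recovery resembles wild type, wild type responds and the negative controls are blank. Poor recovery means unresolved. I'll head the list "no detectable S345 phosphorylation," since I won't have examined other sites.

There is little evidence on how often this follow-up misses something, so I'll check UV survival as well. If a listed allele survives well, sensitivity is my first suspect.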